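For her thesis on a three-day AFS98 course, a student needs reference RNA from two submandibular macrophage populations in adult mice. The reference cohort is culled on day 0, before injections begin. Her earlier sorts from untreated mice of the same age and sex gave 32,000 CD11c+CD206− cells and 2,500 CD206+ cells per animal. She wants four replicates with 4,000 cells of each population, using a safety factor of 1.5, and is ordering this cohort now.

Question 1. When would her earlier yields be a poor guide, and does that apply to this order?

They would mislead for glands collected after CSF1R blockade, which can reduce the two populations by different amounts. The CD206+ response varies among labs, so anyone sorting dosed animals should check it in a pilot. Her reference mice never receive antibody, and the earlier yields apply directly.

Question 2. How many animals should she order?

She should aim for 4,000 × 1.5, or 6,000 cells of each population per replicate. Dividing by 32,000 and rounding up gives one mouse for CD11c+ cells. Dividing by 2,500 gives 2.4, which rounds up to three mice for CD206+ cells. Both populations come from the same glands, so four pools of three require twelve mice.

Question 3. Should she add animals to allow for depletion?

No, because nothing has depleted these glands. Her recorded yields already include losses from digestion and sorting, and the safety factor allows for ordinary variation. She can order twelve and follow her established protocol.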